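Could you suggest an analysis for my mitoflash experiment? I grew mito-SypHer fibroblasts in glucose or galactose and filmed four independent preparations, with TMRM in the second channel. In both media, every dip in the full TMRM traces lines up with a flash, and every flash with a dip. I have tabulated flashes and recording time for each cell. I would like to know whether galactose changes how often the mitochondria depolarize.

Go ahead with your flash counts. They mislead when a treatment or knockout lets mitochondria depolarize without the usual pH response, but your dips and flashes match one for one in both media. Divide each cell's count by its recording time, keeping cells with no events. Average within each preparation and medium, then compare the media across the four preparations, reporting the difference with a confidence interval. Mention the complete correspondence in your results. Other groups have had mixed findings on that correspondence, so check it again if you change cell lines or treatments.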